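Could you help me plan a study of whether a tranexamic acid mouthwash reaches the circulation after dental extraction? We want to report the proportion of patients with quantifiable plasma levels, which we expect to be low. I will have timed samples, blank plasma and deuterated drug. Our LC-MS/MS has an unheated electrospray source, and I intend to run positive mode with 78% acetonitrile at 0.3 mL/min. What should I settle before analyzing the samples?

Evaluate the acetonitrile adduct, [M+ACN+H]⁺, alongside [M+H]⁺ before fixing your precursor. The adduct is the drug's main ion under your conditions, especially at faster flow. Monitoring only [M+H]⁺ misses most of the signal, so patients who absorbed some drug could fall below your limit.

Begin with a full scan of a standard run through the column at your settings, and look for a co-eluting ion 41 units above [M+H]⁺. If it is strong, add 199.3 → 95.1 to quantify and 199.3 → 123.2 to confirm, taking area ratios to the deuterated drug's adduct.

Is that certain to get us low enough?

No. The adduct does work in plasma with a labeled standard, but its roughly sixfold lower quantification limit comes only from signal-to-noise estimates made separately. You need to calibrate down to your target level and verify accuracy there.

So put both precursors through one batch of low-level spiked plasma. Use the one with better signal-to-noise, accuracy and precision, and state its verified limit beside the proportion you report.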